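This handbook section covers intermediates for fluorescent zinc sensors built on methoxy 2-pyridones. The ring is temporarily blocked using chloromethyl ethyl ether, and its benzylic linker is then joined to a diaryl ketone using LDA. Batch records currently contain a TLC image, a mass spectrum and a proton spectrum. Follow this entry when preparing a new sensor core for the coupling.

1. Protect with DIPEA in dry DMF, handling the carcinogenic ether in a hood. Contrary to the usual rule, silver carbonate or less polar solvents can mainly or wholly block nitrogen.
2. Integrate the crude NMR. About four-fifths O-ether is only a guide, because supporting evidence is sparse.
3. Purify and keep the isomer whose methylene carbon is near 91 ppm, rather than 71–78 ppm. Mass and proton shifts cannot reliably assign it.
4. Judge a pilot coupling by adduct formation, because N-protected cores can turn purple with LDA without coupling.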